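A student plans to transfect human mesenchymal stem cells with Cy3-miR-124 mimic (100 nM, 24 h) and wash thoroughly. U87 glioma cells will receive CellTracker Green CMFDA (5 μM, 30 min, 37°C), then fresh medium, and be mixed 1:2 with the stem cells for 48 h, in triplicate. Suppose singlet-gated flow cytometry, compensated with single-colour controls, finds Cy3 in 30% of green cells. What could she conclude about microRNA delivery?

The reading depends on green cells really being glioma cells, so consider first whether CMFDA could reach the stem cells. Once inside a cell it becomes charged and reacts with thiols. The protein-bound fraction stays put, although small glutathione conjugates could cross gap junctions, and leftover dye or engulfed debris could add some green. At the starting ratio, roughly a fifth of the stem cells would have to enter the green gate to explain the whole 30%. Directly loaded U87 cells should remain bright after a couple of divisions, whereas second-hand labelling should be much dimmer. This is therefore unlikely to explain the result if she gates on the bright population, using labelled U87 cultured alone for 48 hours as her reference. Misidentified donors would also tend to stand out as very bright for Cy3 and weakly green.

Leftover transfection complexes could also supply Cy3. Thorough washing removes most free material, but some may remain on or inside the stem cells and pass over later. That would still be transfer from loaded cells, so it mainly limits claims about the route, such as exosomes or gap junctions.

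Finally, the cytometer detects Cy3 whether it is attached to intact cytoplasmic RNA, trapped in endosomes or left on a degraded fragment. Some of the signal probably will be inactive material, and too little may be active to repress targets, which this measurement cannot determine.

She could reasonably conclude that about 30% of the glioma cells acquired detectable Cy3-labelled material from the loaded stem cells over 48 hours, which supports delivery of the mimic. Green dye transfer is unlikely to overturn that. To claim functional miR-124 delivery, she should sort the bright green cells and show repression of a miR-124 target or reporter relative to co-culture with donors carrying a control mimic.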